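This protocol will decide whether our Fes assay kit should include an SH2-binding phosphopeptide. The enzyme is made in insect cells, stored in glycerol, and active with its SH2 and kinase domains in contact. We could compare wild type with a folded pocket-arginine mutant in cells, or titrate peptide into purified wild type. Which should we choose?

The first route alters a part with two duties, and damage to one easily passes for loss of the other. Mutating a membrane protease's catalytic aspartate, similarly, can end both cleavage and protective binding, falsely implicating cleavage. Here a disturbed activating contact could make an unnecessary peptide seem essential.

Replacing the Fes arginine with methionine perturbs that surface without ligand or unfolding, though the effect on activity is uncertain.

1. Choose the titration, including a peptide-free control.
2. Before using any mutant as supporting evidence, compare ligand-free ¹H-¹⁵N HSQC spectra of wild-type and mutant SH2 domains under matched conditions.
3. Map shifted and missing peaks onto the active structure. If they reach the interface, let the titration alone decide.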